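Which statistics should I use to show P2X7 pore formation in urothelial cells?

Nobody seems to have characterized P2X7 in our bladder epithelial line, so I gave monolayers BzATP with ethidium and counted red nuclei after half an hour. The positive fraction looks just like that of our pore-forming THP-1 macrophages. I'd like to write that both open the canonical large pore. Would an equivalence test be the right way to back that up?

Best answer: Even identical fractions wouldn't establish that. Ethidium is small, and cells with restricted permeability can finish with as many red nuclei as your macrophages while keeping bigger dyes out. They may also start staining later, which a final count misses.

Repeat the experiment with ethidium in one set of wells and the larger TO-PRO-3 in another. Give both cell types vehicle, BzATP, or BzATP plus a selective antagonist. Confirm activation too, by looking for a calcium rise that depends on external calcium and shrinks with the antagonist.

Take images every few seconds throughout your half hour, at 37°C and steady pH. Call a cell positive above that dye's vehicle mean plus three standard deviations, skipping any that are shedding. Compare onset times as well as percentages.

Your sentence is supported if both dyes enter and the antagonist inhibits them. If TO-PRO-3 enters only the macrophages, write "ethidium permeability without a detectable large pore under these conditions," and try longer or stronger stimulation in case entry is merely slow. If it enters neither, fix the assay first. How common this split is across epithelia is unknown, so your own wells have to decide.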